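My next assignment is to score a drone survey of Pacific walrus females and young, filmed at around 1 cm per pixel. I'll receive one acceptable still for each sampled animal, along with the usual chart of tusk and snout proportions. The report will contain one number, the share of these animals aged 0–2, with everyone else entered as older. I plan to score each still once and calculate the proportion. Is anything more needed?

The only boundary in this report lies between two and three years, and that settles how much work I need to do. Animals placed at 0–2 from one acceptable still stay there reliably when another frame is measured.

Frame choice would matter if I were reporting all eight classes. About a third of those assignments change on an equally good or better view, and animals first put at 4–15 years tend to come out young. For that job I would compare many frames and pick the most perpendicular one. I would also be wary of a separate 3–5 total, since some of its members would move up to 6+.

Here, though, a walrus that goes from 4–5 to 6–9 is entered as older both times. Neither my numerator nor my denominator moves. Searching the video would spend days refining distinctions that the report never uses.

I'll score the stills as planned, divide the 0–2 count by the number scored, and report that share with its usual sampling uncertainty.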